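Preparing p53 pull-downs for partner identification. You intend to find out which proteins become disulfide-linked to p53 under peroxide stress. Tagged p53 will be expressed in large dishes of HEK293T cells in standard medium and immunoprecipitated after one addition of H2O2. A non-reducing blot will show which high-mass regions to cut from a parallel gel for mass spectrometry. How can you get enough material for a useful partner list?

Grow the cells in low-glucose DMEM, at 1 g/L, before adding peroxide. This takes the yield of p53 complexes from no clear signal in standard 4.5 g/L medium to about what diamide produces. If you skip it, the gel slices may return mostly background proteins, and a short list could be mistaken for a lack of partners. Raising the dose, extending the exposure or treating in PBS does not restore the bands.

The adaptation period has not been worked out, so try overnight and several days in small dishes when you first set up. Include untreated and diamide-treated dishes in the same medium, and harvest at about 15 minutes. Incubate for five minutes at 37 °C in PBS containing 100 mM N-ethylmaleimide, lyse with 100 mM iodoacetamide, and immunoprecipitate. Blot with and without reductant to locate the reducible bands.

Scale up the schedule with the clearer induction, and cut matching slices from the peroxide and untreated low-glucose lanes. List the proteins enriched by peroxide as candidate partners, giving the glucose concentration alongside them.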